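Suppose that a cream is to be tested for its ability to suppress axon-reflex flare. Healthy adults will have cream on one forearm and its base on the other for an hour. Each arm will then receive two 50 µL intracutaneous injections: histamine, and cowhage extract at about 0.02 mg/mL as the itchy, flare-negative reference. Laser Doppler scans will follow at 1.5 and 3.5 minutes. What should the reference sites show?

Begin by asking how the negative control came to be regarded as negative. When an agent is known from one mode of application, its lack of an effect may only reflect where that application leaves it. Delivered to another layer of tissue, it can find responsive cells that it formerly missed.

Cowhage is regarded as flare-negative because of its spicules. This plan injects it, which probably exposes deeper endings of mechano-insensitive C-fibres, and even a minority of these appears sufficient to spread vasodilation. The reference will read high. An analyst who subtracts it as background will understate the histamine flare, and may miss a real effect of the cream if both flares shrink together.

On the arm given base alone, expect a flare on the order of 14 cm², varying with the extract's potency. The familiar figure of about 1 cm² applies to cowhage only as spicules. For an injected reference, use β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. These give itch with only a local response. Keep the 50 µL volume, add a vehicle site, and use vehicle and histamine to check a starting cutoff of about 1 cm².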